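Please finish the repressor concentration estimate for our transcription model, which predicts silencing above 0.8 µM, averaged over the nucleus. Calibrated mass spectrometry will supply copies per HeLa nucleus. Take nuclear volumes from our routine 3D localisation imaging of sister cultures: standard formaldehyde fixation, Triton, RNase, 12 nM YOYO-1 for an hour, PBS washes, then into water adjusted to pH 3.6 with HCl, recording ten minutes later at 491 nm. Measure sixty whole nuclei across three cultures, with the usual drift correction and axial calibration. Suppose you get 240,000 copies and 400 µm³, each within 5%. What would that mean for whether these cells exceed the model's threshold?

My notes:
The arithmetic first: 240,000 copies in 400 µm³ is 1.0 µM, with about 7% combined uncertainty. That sits roughly three errors above 0.8 µM, so scatter is unlikely to reverse it. Reaching the threshold would take a true volume of about 500 µm³. Put another way, losing a fifth of the volume during preparation, only 7% along each axis, would account for my entire margin.

Could the optics lose that much? Refractive mismatch distorts depth, but the axial calibration should cover it, and localisation errors of tens of nanometres hardly matter across a nucleus. Sampling also seems adequate, with sixty nuclei from three sister cultures. YOYO-1 after RNase leaves nucleoli dim, but I can include those by measuring the outer boundary.

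What I cannot dismiss is the state of the nucleus when we record it. The model needs its living volume, and we measure it after fixation, extraction, RNA digestion and ten minutes in nearly salt-free acid. Formaldehyde leaves a crosslinked gel that can still respond to its surroundings. At pH 3.6, protein carboxyl groups take up protons, offsetting the negative charge of DNA and potentially collapsing chromatin. Low salt can instead promote swelling, so I cannot be certain of the net direction, although contraction worries me more. A 550 µm³ nucleus shrunk to 400 would give perfectly crisp, reproducible images, while its real concentration would be 0.72 µM. The preparation suits making YOYO-1 blink, but none of our calibrations tests whether it preserves size.

I will report 1.0 µM as a provisional figure that does not establish whether these cells exceed the threshold. For the final denominator, I will take axially calibrated confocal stacks of live sister cultures in medium, using a gentle nuclear stain. A mean clearly below 500 µm³ would support the silencing prediction. I am unsure which side it will land on, but confident that preparation could shift the volume enough to decide the answer.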